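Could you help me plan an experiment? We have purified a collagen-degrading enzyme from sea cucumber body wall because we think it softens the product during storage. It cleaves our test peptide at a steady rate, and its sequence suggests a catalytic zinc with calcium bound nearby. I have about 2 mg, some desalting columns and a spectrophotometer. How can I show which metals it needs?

Remove the metals and add them back, but pilot both EDTA and 1,10-phenanthroline. Phenanthroline seems the natural choice because it spares calcium, yet overnight exposure costs the collagenase T peptidase domain about half its activity, which zinc, calcium or both cannot restore. That domain does recover from EDTA, given both metals together. Results are mixed between labs, and many zinc proteases recover from phenanthroline, so check your own enzyme.

1. Hold portions overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. If you need another buffer, retitrate zinc, since Tricine binds it.
3. Split each portion four ways, giving no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.
4. Assay triplicates in matching buffers, and repeat independently.
5. Divide each rate by that of the chelator-free portion given both metals, and choose the chelator allowing better recovery.

Substantial activity may survive the night, so look for a few-fold rise from a nonzero baseline.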